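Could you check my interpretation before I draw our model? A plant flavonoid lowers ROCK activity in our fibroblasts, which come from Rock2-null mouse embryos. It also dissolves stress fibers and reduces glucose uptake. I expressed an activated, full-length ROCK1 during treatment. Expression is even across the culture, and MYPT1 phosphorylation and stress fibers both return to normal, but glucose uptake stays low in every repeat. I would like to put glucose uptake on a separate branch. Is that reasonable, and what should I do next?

Yes, that is a reasonable working model. A partial rescue can mislead when a treatment inhibits several related kinases and you restore just one, because the unrescued output may belong to a relative that is still inhibited. But ROCK has only two isoforms, and your cells lack ROCK2. You have restored the only one they have, so there is no need for a series of isoform knockdowns.

I would proceed as follows.

1. Check in your existing blots that ROCK activity was restored at the time you measured uptake.
2. Draw the flavonoid inhibiting ROCK1, with MYPT1 phosphorylation and stress fibers downstream.
3. Draw a second branch from the flavonoid to glucose uptake, with the mediator marked as unknown.
4. Start exploring that branch with a time course. A drop within a minute or so would suggest a direct block of transport, whereas a drop over hours would send you to transporter abundance and location.

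In the text, say that the flavonoid reduces glucose uptake in these cells even when ROCK activity is restored, which supports a separate route.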